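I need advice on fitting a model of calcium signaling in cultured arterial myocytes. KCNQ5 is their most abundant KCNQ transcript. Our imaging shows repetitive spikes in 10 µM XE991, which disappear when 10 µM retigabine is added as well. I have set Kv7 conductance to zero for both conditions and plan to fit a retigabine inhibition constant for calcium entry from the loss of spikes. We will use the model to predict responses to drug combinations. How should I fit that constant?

Channels containing Kv7.5 retain roughly half their current in 10 µM XE991, and retigabine can enlarge what remains to above the untreated level. Kv7.4, by contrast, stays largely suppressed. Fixing conductance at zero would force any Kv7 rescue into your calcium entry constant and distort every later prediction.

Begin by confirming Kv7.5 protein and measuring Kv7 current near the cells' operating voltage, untreated, with blocker, and with both compounds. Scale the model's conductance by the surviving fraction u in XE991, and by u × F in the combination, where F is retigabine's fold enhancement. Use u = 1/(1 + concentration/IC50) only as a placeholder, since an IC50 near 60 µM overestimates surviving Kv7.5 current here.

If u × F approaches one or more, spikes may stop without any new parameter. The literature is mixed, and rescue in transfected heteromers need not carry over to myocytes, so test for repolarization and for weaker rescue at higher XE991. Fit an extra inhibitory term if suppression survives confirmed, almost total block.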